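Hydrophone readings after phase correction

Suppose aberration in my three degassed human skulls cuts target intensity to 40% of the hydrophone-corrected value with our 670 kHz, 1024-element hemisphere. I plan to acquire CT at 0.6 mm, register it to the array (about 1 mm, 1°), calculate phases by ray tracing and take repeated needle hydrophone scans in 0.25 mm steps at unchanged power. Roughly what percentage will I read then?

Let's imagine we get a disappointing number even though the registration checks out, the power is steady and the scans repeat beautifully. What could those checks have missed?

We might first suspect the remaining misalignment. At 670 kHz the wavelength in water is about 2.2 mm, so 1 mm sounds alarming, and 1° adds roughly 1.5 mm at the skull surface. But the element-to-target distances are fixed by the array, and misregistration mainly makes us read the thickness of a neighbouring patch of bone. Each millimetre of bone contributes roughly 70° of phase, so thickness errors of 0.1–0.3 mm give about 7–20°. Intensity falls roughly as exp(−σ²), with σ in radians, so we lose a few percent to perhaps 12%. Erasing the benefit would take about 55° of scatter, which this alignment is unlikely to produce.

Next we go back to the phase calculation, which repeated scans cannot validate. Ray tracing infers sound speed from CT values, cannot resolve fine trabeculae at 0.6 mm, and largely neglects diffraction and internal reflections. Hydrophone correction captures their effects on phase. A plausible total residual of 30–35° leaves us roughly 70–75% at the focal peak.

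Finally, is that peak on the target? Any error that varies smoothly from one side of the skull to the other steers the beam. Our focus is only about 1.5 mm wide at half intensity, so a half-millimetre lateral offset costs roughly another quarter at the intended point, while the spot still looks sharp. An offset of that size is quite likely with ray tracing.

As a rough estimate, then, we should read 55–60% of the hydrophone-corrected intensity at the target, with individual skulls ranging from little better than 40% to around 75%. The nearby scan maximum should be roughly 70–80%. We should report both values and the offset, which the 0.25 mm steps can resolve.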